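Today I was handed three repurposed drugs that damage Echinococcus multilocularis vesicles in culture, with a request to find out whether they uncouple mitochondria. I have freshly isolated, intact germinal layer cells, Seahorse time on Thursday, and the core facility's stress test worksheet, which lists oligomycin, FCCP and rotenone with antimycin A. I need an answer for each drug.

The worksheet treats the final rate as non-mitochondrial. But these cells reportedly can ignore rotenone and antimycin A even though FCCP stimulates them. I would be subtracting nearly everything and then dividing by noise.

That rests on one laboratory's experience, so I will first run the inhibitors against vehicle, with mammalian cells to prove the stocks work. If the parasite trace stays flat, I will drop that injection and its subtraction, and accept that I cannot tell the mitochondrial share.

What can I measure instead? Each well can be its own reference. After 1.5 µM oligomycin, I will inject drug, FCCP or matched DMSO and calculate **(rate just after − rate just before) / rate just before**, provided the denominator clearly exceeds cell-free background. FCCP should peak around 0.4–0.5 µM, but each drug needs its own titration. I want at least three independent runs.

Extra oxygen use alone will not convince me. I will also stain treated aggregates with TMRE and look for less fluorescence per area than with DMSO, showing depolarization.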